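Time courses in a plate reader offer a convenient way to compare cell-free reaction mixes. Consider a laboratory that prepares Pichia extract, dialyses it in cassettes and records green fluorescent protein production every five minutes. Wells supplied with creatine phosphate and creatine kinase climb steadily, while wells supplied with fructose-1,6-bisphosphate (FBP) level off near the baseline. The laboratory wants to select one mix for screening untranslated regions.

Such curves can originate in the dialysis cassette. Dialysis retains enzymes but lets small molecules escape, probably including some that glycolysis needs to make ATP from FBP. The creatine system is self-contained, so the comparison favours it.

The remedy is to remake the extract and leave part undialysed. In crude Pichia extract the order can reverse, with FBP yielding roughly twice as much protein as creatine phosphate. Adding NAD and phosphate to dialysed material does not appear to achieve this, and the missing components are unknown.

Clarify fresh lysate at 1,500 g for five minutes and 8,000 g for ten, then dialyse one portion. Run both sources at 20 mM in both portions, with 35% extract, a single reporter and no-template wells. Test any supplement before including it, since NAD can depress yields in crude extract.

The size of the advantage is not well established. Tune each mix separately, and choose undialysed extract with FBP if it at least equals the best creatine mix across independent batches. Where dialysis is essential, retain creatine phosphate.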